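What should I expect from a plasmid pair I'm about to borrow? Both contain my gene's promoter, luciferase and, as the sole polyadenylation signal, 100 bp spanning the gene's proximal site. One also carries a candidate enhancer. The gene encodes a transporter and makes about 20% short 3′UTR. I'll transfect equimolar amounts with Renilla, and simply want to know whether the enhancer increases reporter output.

With alternative 3′UTRs, I check whether a reporter has engineered away a limiting step, because assistance at that step would then go unseen. Some enhancers improve cleavage at a weak polyadenylation site, and they look inactive in vectors whose strong SV40 site already processes almost everything.

That masking depends on the strong site being present, and your plasmids end at the gene's own proximal site. More transcription and better cleavage can each produce more luciferase, and your question doesn't require telling them apart.

Expect a higher normalized signal if the enhancer increases output by either route, although its size can't be predicted. Run the pair as planned in independent transfections, and read a flat result as no detected increase in output under those conditions.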